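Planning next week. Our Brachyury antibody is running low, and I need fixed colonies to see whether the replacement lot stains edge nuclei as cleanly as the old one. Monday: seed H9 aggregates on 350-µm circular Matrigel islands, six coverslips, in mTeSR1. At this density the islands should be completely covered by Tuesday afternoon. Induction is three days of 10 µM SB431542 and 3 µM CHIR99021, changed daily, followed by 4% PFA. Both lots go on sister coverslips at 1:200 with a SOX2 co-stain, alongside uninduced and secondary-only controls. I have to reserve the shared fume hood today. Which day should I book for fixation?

If the islands are covered on Tuesday afternoon, induction starts then, with medium changes on Wednesday and Thursday, and 72 hours ends on Friday afternoon. Before I reserve that, I should check that Friday's colonies will actually let me judge the antibody.

Will there be Brachyury to see? SB431542 blocks Nodal signalling, which normally reinforces its expression, and Brachyury can be transient, so day three might miss the peak. But CHIR is replenished daily and Brachyury is a direct Wnt target. I'm also trying to match edge staining that the old lot already gives. I only need clearly positive nuclei, and the old lot will tell me whether a blank result comes from the cells or the replacement. That gives me no reason to shorten the induction.

The uninduced colonies will have spent three further days growing on full islands, so they may differ from the induced ones in thickness as well as fate. A crowded rim can trap antibody and look bright, which would matter if I were measuring fold induction. My real comparison, though, is between induced sister coverslips of the same age and geometry, fixed together. Rim haze also won't resemble distinct nuclei beside the SOX2 pattern. Crowding could make some colonies lift, but each coverslip carries many islands and I need only a handful intact.

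The two lots might contain different antibody concentrations, so 1:200 needn't be an equal dose, and the old vial has been stored longer. Still, my practical question is whether the new vial works at my usual dilution. If it looks weaker or dirtier, I can titrate it afterwards, and that has no bearing on when to fix.

Nothing here moves the schedule, and at this seeding density I'm fairly confident of starting on time. Fixed coverslips will keep in PBS in the fridge over the weekend, so staining needn't fit into the same day. I'll book the hood for Friday afternoon.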